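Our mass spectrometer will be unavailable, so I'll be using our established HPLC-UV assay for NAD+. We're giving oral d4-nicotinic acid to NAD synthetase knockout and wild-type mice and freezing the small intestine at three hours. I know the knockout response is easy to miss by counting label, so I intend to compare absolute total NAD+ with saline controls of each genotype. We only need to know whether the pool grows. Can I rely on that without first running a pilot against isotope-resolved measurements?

Yes. UV detection counts labeled and unlabeled NAD+ together, so it includes the unlabeled increase in knockout intestine that a label-only readout overlooks. Comparing totals also works regardless of what produces that increase, and your question does not require identifying a route or enzyme.

Use your standard curve to express NAD+ per milligram of tissue. Keep the saline controls matched by genotype and collection time, then calculate the dosed mean minus the saline mean, with a confidence interval. If that interval lies above zero, conclude that the dose enlarged the pool.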